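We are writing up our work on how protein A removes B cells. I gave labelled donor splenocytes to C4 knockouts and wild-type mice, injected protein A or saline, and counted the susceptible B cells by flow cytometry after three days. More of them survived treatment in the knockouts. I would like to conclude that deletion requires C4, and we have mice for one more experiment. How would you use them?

Deletion begins when protein A forms complexes with the recipient's IgG, so your counts reflect each strain's antibodies as well as its C4. Even equal IgG totals can hide subclass differences large enough to explain the whole gap.

Give both genotypes 1 mg of polyclonal human IgG from one batch intraperitoneally, 24 hours before transfer. Inject protein A or saline four hours after transfer, and harvest at 72 hours. Compare depletion relative to each genotype's supplemented saline controls. If the gap closes, C4 is not required under these conditions. If it survives, a direct role is more plausible.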